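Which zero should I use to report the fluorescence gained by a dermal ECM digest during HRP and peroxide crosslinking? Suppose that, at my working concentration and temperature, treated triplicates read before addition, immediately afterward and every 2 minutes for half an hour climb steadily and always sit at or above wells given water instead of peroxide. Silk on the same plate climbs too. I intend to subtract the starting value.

**Best answer:** Your starting value is the right zero. A later one is meant for material such as digested bovine meniscus, whose fluorescence sinks for around ten minutes once HRP and peroxide are both present, pushing subtracted curves negative.

Your treated wells never go below their water controls, and the rising silk shows that the reagents are active. Fast crosslinking could conceal some loss, but there is no trough to zero at, and waiting ten minutes would throw away real early signal. Calculate F(t) − F(0) for each well and average the triplicates.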